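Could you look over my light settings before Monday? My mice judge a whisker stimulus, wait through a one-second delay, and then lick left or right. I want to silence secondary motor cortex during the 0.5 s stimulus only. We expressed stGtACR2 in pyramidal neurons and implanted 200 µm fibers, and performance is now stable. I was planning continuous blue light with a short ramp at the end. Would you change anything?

Keep your plan. I would look for the lowest effective pulse rate if you were exciting GABAergic neurons with ChrimsonR, because driving those cells quickly can leave cortex inhibited into the next epoch. Your stGtACR2 inhibits the pyramidal cells directly, so that reasoning does not apply, and sparse pulses could let them fire in the gaps.

Use continuous blue light at the lowest effective power, and finish the ramp by the end of the stimulus to limit rebound. Confirm suppression and recovery with a routine recording, then interleave light and control trials.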